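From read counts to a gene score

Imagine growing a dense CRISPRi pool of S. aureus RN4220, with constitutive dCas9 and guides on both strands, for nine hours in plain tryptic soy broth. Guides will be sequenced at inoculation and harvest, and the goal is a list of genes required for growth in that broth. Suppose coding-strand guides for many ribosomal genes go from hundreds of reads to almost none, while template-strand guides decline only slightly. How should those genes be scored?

Score them from the coding-strand guides, and read their disappearance as evidence that they are essential. The reasoning follows from how the counts arise.

1. Let a guide start with A reads. If neutral cells double g times and cells carrying this guide grow at a fraction w of their rate, the two lineages expand by 2^g and 2^(wg).

2. Sequencing measures shares of the pool, so the expected final count is B = c × A × 2^(wg), where c is a factor common to all guides that accounts for depth and total growth.

3. Take log2(B/A) and subtract the median of the same quantity for intergenic guides, for which w is about 1. The common factor cancels, leaving a score of s = g(w − 1).

4. Strong repression of a required gene drives w toward zero, making s strongly negative. Coding-strand guides provide that repression. Template-strand guides repress mildly, so their w stays nearer 1, and averaging them in would dilute the signal.

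5. Ask whether low counts spoil this comparison. They do in an antibiotic screen when a gene's coding-strand guides fall below 10 reads in both treated and untreated endpoints. That ratio has almost nothing on either side, and template-strand guides then deserve separate scoring. Here the question concerns growth in plain broth, and the reference is an inoculum with hundreds of reads per guide. A fall to almost none is exactly the measurement wanted.

6. Filter on starting counts only, so that the most depleted guides stay in. Add one read to A and B to handle zeros, and read scores at that floor as showing at least that much depletion.

7. Take the median coding-strand score for each gene, compare it with the intergenic distribution, and check agreement among guides and replicates.

Put the genes with strong, consistent dropout, including these ribosomal genes, on the essential list.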